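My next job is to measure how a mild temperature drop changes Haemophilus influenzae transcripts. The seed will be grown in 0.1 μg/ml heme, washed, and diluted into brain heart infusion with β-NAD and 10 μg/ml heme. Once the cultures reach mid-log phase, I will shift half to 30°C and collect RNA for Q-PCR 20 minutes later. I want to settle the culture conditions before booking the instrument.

That lean seed gives me a moment's pause. When some strains go from low heme into iron and heme starvation, their RNA yields are too erratic for Q-PCR even at the highest viable count, and they need a 2 μg/ml seed. My cells, though, go into rich broth with plenty of heme and no chelator, and grow there before I sample. They never undergo that starvation. I'll leave the seed as written, run independent replicates with my routine RNA and reference-gene checks, and book the instrument.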